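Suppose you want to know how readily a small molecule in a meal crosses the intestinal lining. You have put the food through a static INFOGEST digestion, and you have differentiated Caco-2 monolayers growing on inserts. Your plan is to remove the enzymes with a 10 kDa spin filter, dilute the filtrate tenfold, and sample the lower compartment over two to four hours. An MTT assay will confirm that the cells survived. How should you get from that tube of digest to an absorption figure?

Change the filter to 3 kDa. The enzymes weigh roughly 24–57 kDa, so 10 kDa sounds ample, yet that filtrate can sharply lower transepithelial electrical resistance, or TEER, at 1:10 while MTT looks normal. Living cells can form a leaky sheet, and you would count the leak as absorption. The tighter filter generally preserves the barrier. It may catch small bile micelles and active enzyme fragments, but that explanation is untested.

Begin by digesting water alongside your food, and treat both alike. After the intestinal phase, centrifuge at 4,500 × g for 10 minutes at 4°C. Spin the supernatant through the 3 kDa membrane at 4,000 × g for 60 minutes at 4°C. Pass it through a 0.22 µm filter and store it at −80°C. Dilute it 1:10 in serum-free, phenol red-free DMEM and apply it to washed monolayers. If DMEM masks your analyte, revalidate the barrier in a simpler buffer, particularly if that buffer is low in calcium.

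Now pilot every food at every exposure time. Read TEER immediately before and after exposure, including medium-only wells, since washing itself disturbs resistance.

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Both this value and viability must reach 80% of control. If digested water fails, suspect the digestive fluids. If only the food fails, suspect something it released. Either way, dilute further. Only some foods tolerate 1:5, so test before going stronger.

Also measure your analyte on both sides of the filtration step. Larger peptides, protein-bound minerals and compounds carried in micelles may be lost, which can rule this preparation out.

Finally, the evidence is thin, covers barrier health rather than transport itself, and is mixed across laboratories. Let your own pilot decide, and validate very fatty or polyphenol-rich foods separately.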